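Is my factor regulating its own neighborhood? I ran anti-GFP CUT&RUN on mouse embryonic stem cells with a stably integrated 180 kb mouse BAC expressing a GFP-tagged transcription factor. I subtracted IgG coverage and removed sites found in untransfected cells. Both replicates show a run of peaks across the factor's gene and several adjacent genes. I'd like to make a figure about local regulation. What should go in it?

Fragments released from an integrated BAC align to the place it was cloned from, adjacent genes included. Your tagged cells have extra templates for that stretch, and your untransfected cells do not. If dosage multiplies both tracks by c, subtraction leaves c × (GFP − IgG), so modest background can become reproducible peaks that survive both controls.

Hold the figure until you have done the following.

1. Get the BAC's boundaries from its clone record or by aligning its end sequences.
2. Count peaks between them and in 180 kb windows on either side. Crowding that stops at the boundaries points to the construct.
3. Take the entire interval off your target list by default, including the factor's own promoter.
4. Discover the motif using the other peaks.
5. Put back a site only with separate support, such as a convincing motif at a sharp summit. Sample random windows of the same width within the clone to see whether such matches are commonplace.

Report what you removed and put back. Dosage is the likely explanation, though not a proven one, and you may lose real sites without motifs.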